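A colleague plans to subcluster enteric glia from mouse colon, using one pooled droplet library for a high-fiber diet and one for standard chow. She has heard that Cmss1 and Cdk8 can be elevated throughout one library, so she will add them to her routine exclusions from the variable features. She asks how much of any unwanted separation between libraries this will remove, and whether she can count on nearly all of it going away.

The exclusion is sensible, but she cannot count on any particular fraction. It removes the direct contribution of those two genes to PCA, and the benefit depends on how much else differs between her libraries. It is a workable choice that has not been shown to beat other exclusion lists.

The shift is known in mouse cortical astrocytes, microglia and oligodendrocytes, where routine lists miss it. That is a reason to look for it in colon by plotting both genes by library across cell types.

She should remove them after selecting variable features and before PCA, keeping their counts. If clusters still divide by library, she should seek genes that move the same way in every major cell type, starting at an absolute log2 fold change above 1. Excluding scattered, unrelated hits is the first thing to try, while coherent programs such as an interferon response may be real and should stay.

None of this separates diet from the animals or the preparation. She should go ahead with the exclusion, and call neither gene diet-responsive without replicate libraries.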